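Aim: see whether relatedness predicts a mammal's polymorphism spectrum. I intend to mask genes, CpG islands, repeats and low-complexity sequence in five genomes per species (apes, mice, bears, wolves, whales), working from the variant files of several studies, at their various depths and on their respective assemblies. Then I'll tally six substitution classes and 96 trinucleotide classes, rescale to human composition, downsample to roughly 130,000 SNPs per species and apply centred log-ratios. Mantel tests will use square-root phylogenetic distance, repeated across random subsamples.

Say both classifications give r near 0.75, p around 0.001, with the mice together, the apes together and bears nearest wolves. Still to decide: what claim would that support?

Each counted SNP begins as a germline mutation that must survive drift, selection and GC-biased gene conversion. Masking removes much of the strongly selected sequence, but gene conversion still favours G and C alleles, and five genomes miss most rare variants. What reaches the sequencer is therefore a filtered record of mutation. Assigning ancestral alleles can then reverse some changes, especially at recurrently mutating CpGs, so one method should be used throughout.

Sequencing and calling come next. Low depth loses heterozygotes, while collapsed duplications turn paralogous differences into false SNPs. Because relatives may share a study or assembly, these errors could follow the tree. However, missed heterozygotes mostly reduce the total with only modest changes in proportions, and repeat masking removes much of the troublesome sequence. As a rough illustration, shifting a class by 10% of its value when it holds a tenth of all SNPs requires about 1,300 net miscalls in the final set, all of that class. That could happen in a poor dataset, but producing r near 0.75 would require such biases to align across several clades. Bears falling nearest wolves is hard to explain this way unless they share processing. Comparing spectral distances with depth, assembly contiguity and study is a sufficient first check.

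Rescaling then removes differences in available sequence targets, downsampling equalizes counting noise, and log-ratios leave only relative proportions, discarding the absolute rate. With about 1,350 SNPs per trinucleotide class on average, sampling is adequate, and the six-class agreement shows that sparse categories are not driving the result.

The result would support the claim that more closely related mammals in this sample have more similar polymorphism spectra, a strong phylogenetic signal unlikely to be mainly technical. It would not identify whether repair genes, life history or gene conversion cause the resemblance, or show that flanking context adds signal beyond the six classes.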